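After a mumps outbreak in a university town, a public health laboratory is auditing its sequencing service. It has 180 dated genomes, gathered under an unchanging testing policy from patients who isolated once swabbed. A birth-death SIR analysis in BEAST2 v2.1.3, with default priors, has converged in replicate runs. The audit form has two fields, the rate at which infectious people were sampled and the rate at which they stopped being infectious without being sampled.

**1. When would this analysis need a second method?**

It would need one if the goal were total population size N or per-pair transmission rate β. Under these settings, N can come out around five times too large and β around ten times too small, even when runs agree. Early growth constrains their product, so the errors partly hide each other. Approximate Bayesian computation, which matches simulated trees to the observed tree through a tree-shape kernel, usually recovers that pair more closely.

**2. Does the audit raise that problem?**

It does not, because the form asks only for sampling and removal rates. BEAST2 tends to estimate both well, and the kernel method is less accurate for them. Switching would add work and probably worsen the answers.

**3. What should the laboratory submit?**

It should discard burn-in, combine the runs, and give each rate's posterior median and 95% credible interval. Evidence on these methods is limited and differs between groups, so check that the usual pipeline recovers known rates from similar simulated alignments.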